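When does faint labelling fail to mean that little is there?

Consider brain tissue in which both neurons and astrocytes make the marker protein GFP. After fixation, antibody staining can suggest that expression is mainly neuronal. Heat treatment reveals the astrocytes, probably by reopening sites that the fixative had closed off.

Consider also a gold particle bearing biotin amid a dense brush of polymer. Streptavidin ordinarily grips biotin avidly, yet loads poorly when the brush is as tall as the biotin's tether, probably because the chains shield it. Both outcomes depend on access as well as amount.

**Worked case**

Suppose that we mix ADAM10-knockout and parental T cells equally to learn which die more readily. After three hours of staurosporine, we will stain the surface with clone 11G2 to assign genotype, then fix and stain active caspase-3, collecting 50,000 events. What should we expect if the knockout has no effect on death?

Identity is being read from a single site after treatment has altered its environment, and cells that conceal the site will be classed as lacking it. Dying parental cells resemble the unseen astrocytes, with their membrane acting as the brush. Expect nearly all apoptotic cells to fall in the "knockout" gate, falsely suggesting that ADAM10 protects against death.

The severity is a particular fact about 11G2. It almost ceases to stain apoptotic T cells even as ADAM10-dependent shedding climbs, probably because exposed phosphatidylserine holds its epitope close to the membrane. By itself, it cannot compare surface ADAM10 between live and apoptotic cells.

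Mark one genotype with a tracking dye before mixing, or treat the lines separately. If surface abundance is also wanted, use an antibody to another extracellular epitope, first validated against knockout cells and surface biotinylation of sorted live and apoptotic cells.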